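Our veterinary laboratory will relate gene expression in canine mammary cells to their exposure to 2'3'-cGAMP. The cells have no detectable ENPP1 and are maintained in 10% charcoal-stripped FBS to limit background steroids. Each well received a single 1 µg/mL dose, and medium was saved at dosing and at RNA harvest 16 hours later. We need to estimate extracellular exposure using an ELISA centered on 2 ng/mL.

The serum is charcoal-stripped, and such serum can lack ordinary FBS's ability to hydrolyze cGAMP, even though most protein remains. Without cellular ENPP1, concentrations should stay near the dose, so a rapid-decay model would badly understate exposure.

We will provisionally use concentration multiplied by time, giving about 16 µg·h/mL. Both samples will be diluted 1:500, and if they agree closely, their mean will replace the nominal concentration. Evidence comes from just one serum product, so we will also confirm that our lot preserves cGAMP for 16 hours without cells.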